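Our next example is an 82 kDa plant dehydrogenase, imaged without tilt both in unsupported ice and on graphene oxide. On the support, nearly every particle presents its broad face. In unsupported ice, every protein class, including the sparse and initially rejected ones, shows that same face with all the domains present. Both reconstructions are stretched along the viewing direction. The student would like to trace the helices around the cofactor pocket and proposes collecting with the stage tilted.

Before we agree, recall when old images can spare us a tilt. Sometimes a small protein looks truncated in unsupported ice but whole on graphene oxide. Abundant partial molecules may then hide an intact minority with different orientations. In that case, we remove the dominant partial classes and repeat 2D classification with more classes to find it.

Now look at what this student has. The unsupported molecules are already complete, even in the rejected classes, and they show the same face as those on the support. There is no partial majority to remove, and merging would only add more of the same view. This is ordinary preferred orientation, and the student is right to tilt.

Here is how to proceed. First, choose an unsupported grid, since the enzyme is whole there, and find thin ice with well-separated particles. Tilting lengthens the beam's path through the specimen, so you will lose some signal, and a protein of this size has little to begin with.

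Second, record a modest trial set at 30–35°. Correct the beam-induced motion and estimate defocus locally, because one side of each image is now higher than the other.

Third, classify in 2D and look for views you did not have before. They must show clear secondary structure. Sensible contrast transfer function estimates alone do not guarantee that the particles will reconstruct.

Fourth, refine the good particles and compare the result with the untilted map. Has the angular coverage widened? Has resolution improved in the worst direction? Can you distinguish the helices, and does their number agree with the secondary-structure prediction?

Finally, commit to a full collection only if the trial gives new views and a better map. Below 100 kDa, tilting can make a poor map nearly isotropic, but it can also leave the resolution modest. Outcomes differ between laboratories, so let this enzyme's own trial decide.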